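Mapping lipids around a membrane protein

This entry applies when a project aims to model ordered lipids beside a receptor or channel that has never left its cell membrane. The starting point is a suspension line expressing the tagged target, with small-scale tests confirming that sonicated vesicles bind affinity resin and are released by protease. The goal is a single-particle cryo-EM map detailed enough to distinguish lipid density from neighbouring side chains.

An affinity eluate of vesicles can give weak image contrast however well the resin was washed. Small leftover material is the probable cause, and the resulting noise can stall processing long before lipids become visible. Step 4 addresses this and matters most.

1. Sonicate 20–25 g of cells, from about one litre, in 50 mM HEPES pH 7.4 with 300 mM KCl. Work at 4 °C to limit degradation.
2. Remove debris at 12,000g for 15 minutes and by 0.8 µm filtration. Collect the flowthrough from 10 ml of Q-Sepharose, which retains strongly anionic material.
3. Bind to affinity resin with 0.5 mM fluorinated fos-choline-8, below the roughly 3 mM at which it forms micelles. Wash extensively and cleave to recover target-bearing vesicles.
4. **Perform size exclusion and keep the void.** Concentrate to 0.5 ml on 100 kDa regenerated cellulose, pellet aggregates at 10,000g for 2 minutes and inject onto Superose 6 Increase 10/300 equilibrated in elution buffer. Pool the peak at about 8.5–9 ml. Proteins, protease and fragments enter the beads and come out later, whereas a concentrator alone retains anything above its cutoff. Tiny vesicles may also run late, so check there if recovery disappoints.
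5. Concentrate to about 30 µl in a 0.5 ml, 100 kDa filter to put enough vesicles in each image. Keep the sample on ice and use it immediately.
6. Make R1.2/1.3 holey carbon grids wettable by glow discharge at 15 mA for 30 seconds.
7. Apply 2.5 µl at 4 °C and 100% humidity, pause for 5 seconds, blot for 2–5 seconds and vitrify in liquid ethane. Screen blot times and optional ultrathin carbon, because these settings are not proven optima.
8. Compare contrast, distribution and 2D averages with pre-column material at matched vesicle concentration and ice thickness, because the evidence is limited and losses are unknown. Only equally good images justify skipping step 4. A large void peak does not, since vesicles scatter light.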